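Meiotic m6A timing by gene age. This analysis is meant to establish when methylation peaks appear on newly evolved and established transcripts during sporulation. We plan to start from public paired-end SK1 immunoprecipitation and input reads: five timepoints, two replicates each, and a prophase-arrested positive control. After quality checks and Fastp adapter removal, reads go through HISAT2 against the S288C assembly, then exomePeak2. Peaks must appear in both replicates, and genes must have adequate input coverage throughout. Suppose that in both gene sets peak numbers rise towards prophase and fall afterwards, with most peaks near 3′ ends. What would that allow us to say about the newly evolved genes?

If this analysis misled you despite good replicates and a convincing positive control, I would look first at how peaks were assigned to genes. Young yeast genes can overlap established genes or lie within their untranslated regions, so a neighbour's real peak could be credited to them. To create the whole pattern, borrowed peaks would have to make up much of the young set. That depends on your gene list, although a neighbour's peak has no general reason to fall at the young gene's own 3′ end. Use strand information if the libraries retain it, and confirm the trend among genes with no overlap.

Mapping SK1 reads to S288C is another step those controls cannot see. The strains differ at roughly 0.7% of positions, or less than one mismatch in a typical short read, which HISAT2 usually tolerates. Young genes may diverge more, but losses affect immunoprecipitation and input similarly, and the genome is the same at every timepoint. Badly affected genes should fail your coverage filter. This could shorten the list, but is very unlikely to create a prophase maximum.

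Finally, the antibody also enriches some unmethylated RNA reproducibly, and a positive control cannot expose that. Some individual peaks will therefore be false, and validating them would take an ime4 deletion comparison. Background explains the overall trend less well, because it would need to rise and fall with the known methylation programme in genes that are adequately covered throughout.

You could reasonably conclude that the newly evolved transcripts you can measure acquire m6A-associated peaks on broadly the same schedule as established transcripts, peaking around prophase with the same 3′ preference. That supports their being substrates of the ordinary meiotic methylation machinery. It would not establish equal methylation levels, a function for the marks, or the behaviour of young genes excluded for low coverage.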